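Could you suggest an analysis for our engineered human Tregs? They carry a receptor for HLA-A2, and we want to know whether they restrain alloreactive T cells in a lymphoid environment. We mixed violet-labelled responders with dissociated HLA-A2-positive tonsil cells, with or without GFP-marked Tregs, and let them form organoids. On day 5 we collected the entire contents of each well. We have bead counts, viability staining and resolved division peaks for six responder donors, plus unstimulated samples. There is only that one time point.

Your day 5 endpoint will do. I would ask for successive days and several organs if this were a node in an animal, where Tregs appear to detain divided cells that would otherwise depart, disguising suppression. You collected whole wells, so even cells that crawled out of an organoid are in the sample.

Start by gating live responders, excluding the GFP-positive Tregs and HLA-A2-positive tonsil cells. Set the undivided peak from each donor's unstimulated sample, then fit the generations. With Nᵢ cells in generation i, calculate the expansion index as ΣNᵢ/Σ(Nᵢ/2ⁱ), provided there are enough undivided and divided cells for a sound fit. Use the beads to obtain responders per well.

Next, compare the index and count with and without Tregs in a paired analysis, with donor as the unit. Show all six pairs, and check whether responder death differs between conditions.

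If the Treg wells contain fewer responders that have divided less, and survival is comparable, conclude that your cells suppress proliferation in these organoids.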